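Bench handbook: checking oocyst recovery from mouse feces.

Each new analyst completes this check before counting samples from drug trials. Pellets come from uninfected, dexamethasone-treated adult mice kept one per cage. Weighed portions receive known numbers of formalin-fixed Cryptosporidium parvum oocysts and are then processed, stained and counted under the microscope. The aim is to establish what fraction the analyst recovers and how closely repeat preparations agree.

1. Use the donor mice as they are housed. Living alone matters when oocysts come from an infection in the mouse, because it can sharply reduce shedding and leave drug-trial controls with little to measure. Here the oocysts are added at the bench, so there is no infection for housing to weaken.

2. Pool and mix the feces, then weigh equal portions. This gives every preparation a similar background of debris.

3. Spike replicate portions at low, middle and high levels, and leave some unspiked. Recovery may vary with concentration, while blanks reveal contamination or misidentified particles.

4. Code the tubes and process them by the routine procedure. An analyst who knows the expected answer may count toward it.

5. Correct each count for dilution and the fraction examined, then calculate recovery as 100 × oocysts recovered ÷ oocysts added. Report the mean and coefficient of variation at each level to show both loss and repeatability.

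6. If recovery is poor, check the stock count, mixing, transfers and staining. Regrouping the donors would not correct losses that occur in the tube.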